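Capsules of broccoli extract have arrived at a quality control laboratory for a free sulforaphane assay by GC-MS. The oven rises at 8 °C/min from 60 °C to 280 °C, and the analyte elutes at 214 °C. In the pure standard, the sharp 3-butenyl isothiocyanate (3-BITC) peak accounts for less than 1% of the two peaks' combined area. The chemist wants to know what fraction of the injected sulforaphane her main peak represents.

The telling detail is that sulforaphane spends (214 − 150) / 8 = 8 minutes above 150 °C, where it can decompose while travelling.

Let a fraction i become 3-BITC in the inlet, and a fraction c of the remainder do so in the column. Assuming equal responses, the early peak is E = i and surviving sulforaphane is S = (1 − i)(1 − c). The rest, H = (1 − i)c, originates all along the column and forms a hump before sulforaphane.

True loss is (E + H) / (E + H + S). Her ratio, E / (E + S), matches it only when H vanishes. Cooling the inlet reduces i but leaves c untouched.

She should therefore hold the oven at 150 °C through elution and confirm that m/z 113 shows no hump. Only then does 100 × E / (E + S) estimate percent loss, typically below 1% with a 225 °C inlet and 20:1 split.

Because c is poorly characterized and may be small in quick runs, she should compare both programs against an internal standard.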